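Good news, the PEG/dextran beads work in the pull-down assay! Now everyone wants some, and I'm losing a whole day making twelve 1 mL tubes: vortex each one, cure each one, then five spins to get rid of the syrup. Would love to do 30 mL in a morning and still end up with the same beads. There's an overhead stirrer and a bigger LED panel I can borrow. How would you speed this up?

I'd keep vortexing 1 mL portions, cure them in groups under the big panel, and pool everything for washing. Individual cures and spins are probably eating most of your day, and leaving the mixing alone is your best chance of getting the same beads.

Make one master mix of each phase, protect them from light, and dispense them separately, since a combined stock will separate as you pipette. Work in five groups of six tubes, using a multi-tube vortex holder if you have one. Keep the delay before curing as short as it is now, because waiting droplets merge, and a wait of half an hour or so can raise the beads' polymer content. Set the panel height to match your current intensity at the sample, and check that the wavelength is the same. Run one group first, comparing beads from the centre and edge of the panel with your usual ones.

The big saving is diluting the syrup before you spin. Split the cured 30 mL among six 50 mL conicals, top up with buffer, and mix thoroughly. That tenfold dilution cuts the viscosity enough for much faster pelleting. Start with 2,000 to 3,000 g for five to ten minutes, and check the supernatant for beads before discarding it. Combine the pellets into two tubes and wash three more times with at least ten pellet volumes each. If your assay tolerates it, 0.05% Tween 20 reduces losses on the plastic. The whole run should take about three hours.

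The overhead stirrer is worth trying if demand grows well beyond 30 mL, but it changes the shear, so expect a few trial runs. Start around 500 rpm for two minutes, adjust to match bead size, and cure promptly in a layer only a few millimetres deep so the light gets through. Vortexing seems to partly blend the phases, so stirred beads could differ in polymer content even at the same size. Check by comparing the dry to wet mass ratio of water-washed, identically packed pellets.

Before handing any out, compare size distribution, pull-down yield and background binding with your proven batch at equal packed bead volume. Then aliquot at a fixed slurry percentage, remixing often so everyone gets the same amount.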